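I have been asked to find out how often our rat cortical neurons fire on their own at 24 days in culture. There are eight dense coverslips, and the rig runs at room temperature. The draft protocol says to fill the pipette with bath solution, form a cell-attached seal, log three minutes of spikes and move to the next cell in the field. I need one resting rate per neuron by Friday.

Will those cells really be resting? My approach and seal push on the membrane, which can launch a calcium wave and leave the neighbors that respond easier to fire for minutes. The trigger is mechanical, so bath solution won't prevent it. Hopping between cells would keep me recording the aftermath.

I'll note each seal time and start logging ten minutes later, never before five, resetting the timer after any further approach, even a miss. The extra excitability is known from neighbors, so for the sealed cell this is a precaution. I'll check that minute-by-minute rates have leveled off.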